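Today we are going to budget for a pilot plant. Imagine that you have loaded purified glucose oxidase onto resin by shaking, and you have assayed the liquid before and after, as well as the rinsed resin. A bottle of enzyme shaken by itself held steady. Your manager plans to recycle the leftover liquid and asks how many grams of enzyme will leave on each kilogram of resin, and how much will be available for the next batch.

Activity can disappear from a liquid while the enzyme is still in it. Shaking with resin can inactivate dissolved molecules, and a bottle without resin will never warn you. If you convert missing units into grams, you might claim twice the enzyme your resin really carries, working half as well as it really does. That factor has little evidence behind it as a general rule, so measure yours.

Assay total protein in the feed and in the leftovers, including rinses. Use buffer shaken with resin as your blank, and rule out precipitate. For a pure enzyme, the difference is the bound mass. Divide it by the resin mass, and you have your manager's first answer. Divide it by the protein offered, and you have the yield. For effectiveness, divide the resin's activity by the product of bound mass and the feed's specific activity.

Now, what can you recycle? The leftover protein gives you the mass, but compare its units per milligram with the feed's. If that ratio has really fallen, you are recycling partly inactive enzyme, and the loss needs its own line in your budget.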